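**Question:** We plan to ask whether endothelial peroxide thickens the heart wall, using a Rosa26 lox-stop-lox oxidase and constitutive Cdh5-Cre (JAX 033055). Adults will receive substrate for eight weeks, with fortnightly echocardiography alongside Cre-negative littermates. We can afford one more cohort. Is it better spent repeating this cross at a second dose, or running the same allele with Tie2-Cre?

**Best answer:** Your claim about which cells are responsible hangs on a single promoter. Such tools earn the word "specific" from a limited survey, and whatever the survey missed gets lumped in with the intended cells. In cold-exposed brown fat, for instance, the macrophage marker F4/80 also catches dendritic cells, which probably produce most of the apparent macrophage division.

In your mice the overlooked cells are sensory neurons, some of which serve the heart. Oxidising them could produce hypertrophy that you would blame on vessels, and a second dose would hit the same mixture of cells.

This Cdh5-Cre recombines in nearly all nodose and dorsal root neurons, probably during a brief embryonic window. Cardiac myocytes and sympathetic stellate neurons are spared, so checking only those would mislead you.

Spend the cohort on Tie2-Cre (JAX 008863), which spares dorsal root neurons. Confirm endothelial enzyme activity in both crosses, and count enzyme-positive, NeuN-positive cells in both sensory ganglia from several untreated adults of each. If the wall thickens only when neurons are recombined, they are implicated, though endothelium may still contribute.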